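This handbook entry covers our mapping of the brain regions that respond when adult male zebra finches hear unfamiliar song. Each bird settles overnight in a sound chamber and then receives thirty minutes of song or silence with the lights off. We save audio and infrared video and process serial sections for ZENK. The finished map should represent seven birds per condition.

The usual comparison includes every nonsinger, but song can provoke hopping even in darkness, inducing ZENK around the song nuclei that passes for an auditory response.

1. Pilot the fraction p that stays awake, silent and still, because the expected loss of half or more is only roughly known.
2. Book 7/p playback birds, probably fourteen or more, so that seven remain.
3. Count movements blind to treatment, including the preceding hour, because earlier activity also leaves signal.
4. Before viewing sections, apply a cutoff from resting controls to both groups and analyze movers separately, because merely logging movement corrects nothing.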